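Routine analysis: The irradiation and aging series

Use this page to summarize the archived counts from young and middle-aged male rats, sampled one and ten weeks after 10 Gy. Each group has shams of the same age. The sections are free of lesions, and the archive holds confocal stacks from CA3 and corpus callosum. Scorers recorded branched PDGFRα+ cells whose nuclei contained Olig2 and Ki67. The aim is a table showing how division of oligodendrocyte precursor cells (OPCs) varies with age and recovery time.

A hurried report might flag these counts as inflated by microglia and discount a valid result. That concern belongs to counts based on NG2 and Ki67 alone. Even in lesion-free brain, microglia in the cell cycle can be NG2-positive and fully branched, and their numbers climb around eightfold in young adult rats by a week after 10 Gy. Such counts need Iba1 co-labeling and removal of the positive cells before they can be attributed to OPCs. Our scorers used PDGFRα with Olig2, which already keeps microglia out, so follow the ordinary analysis.

1. Accept the recorded cells as dividing OPCs. Do not order an Iba1 stain or subtract an assumed percentage, because any subtraction would discard real precursors.
2. Calculate the sampled volume for each rat and region from the counting area and stack depth. Raw totals cannot be compared when the amount of tissue differs.
3. Divide each count by its volume in cubic millimeters. Combine fields to give one value per rat per region, since fields from one brain are not independent replicates.
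4. Keep regions, ages and time points separate. Baseline division is much higher in white matter than in gray, and an early response may have largely faded by ten weeks, so pooling could hide the pattern you want.
5. Calculate each fold change as the mean irradiated density divided by the mean density of the matching shams. Give both densities and a confidence interval, because sparse sham counts can make a ratio unstable.
6. State the marker combination beneath the table. Readers can then see why the cells qualify as OPCs without further correction.
7. Describe the outcome as a change in the density of proliferating OPCs. Ki67 shows that a cell is cycling, but it does not show that the population grew or that any daughter cell became an oligodendrocyte.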